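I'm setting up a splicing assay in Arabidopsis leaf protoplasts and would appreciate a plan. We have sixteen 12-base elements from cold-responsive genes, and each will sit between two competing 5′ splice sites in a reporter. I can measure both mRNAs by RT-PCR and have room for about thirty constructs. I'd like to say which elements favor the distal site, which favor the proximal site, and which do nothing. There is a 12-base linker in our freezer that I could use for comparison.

Most people would start by comparing everything with that linker. The weakness is that any effect of the linker enters every call. In human 293T minigenes, supposedly neutral inserts disagree, and even a published control can suppress the proximal site. Real suppressors can then look inactive and inert inserts can look like enhancers. Whether this extends to protoplasts is unsettled, so use your spare capacity to check.

1. Design six to nine unrelated 12-base controls. This matters most, because replicating one linker cannot reveal variation among sequences.
2. Screen them against exonic enhancers, exonic silencers and conserved intronic motifs of five to seven bases, including every member of each motif family. Use plant lists where available. Checking the cloning junctions is a cheap extra precaution.
3. Transfect controls, candidates and linker together in triplicate. Include a known suppressor if you have one, and troubleshoot and repeat if it fails to raise distal use clearly.
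4. Calculate distal / (distal + proximal) for each replicate, and plot every control separately.
5. Exclude a control only when it both matches a motif and shifts splicing in the predicted direction, and report that you did. A match does not guarantee activity, nor does it prove the cause of a shift. Keep unexplained outliers visible.
6. Test each candidate against the remaining controls' average by t test at p < 0.01. Controls themselves can pass, so also ask whether the effect stands out from the spread among control sequences.
7. Retest apparent suppressors against the most suppressive remaining control. This stricter comparison may lose weak ones.

The procedure is practical and shows how far your controls disagree, but it has not been shown to make calls more accurate. Report elements within the control range as indistinguishable from controls, and take forward those that stand clearly outside it, starting with the suppressors that also pass step 7.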